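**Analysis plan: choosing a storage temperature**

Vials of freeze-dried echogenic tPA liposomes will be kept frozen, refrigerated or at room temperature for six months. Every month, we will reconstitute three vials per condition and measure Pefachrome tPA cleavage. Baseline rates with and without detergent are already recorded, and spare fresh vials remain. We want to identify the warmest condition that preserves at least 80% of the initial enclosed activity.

The storage decision will rest on activity protected from PAI-1. The gain on lysis is unsuitable because the peptide can reach enclosed enzyme, making a well-preserved vial appear empty. We will therefore repeat the baseline.

Each vial will supply four matched aliquots: untreated (A), inhibited (B), lysed (C), and lysed then inhibited (D). Lysis will use 0.5% Triton X-100, and inhibition a fourfold molar excess of active PAI-1, each for five minutes. Initial slopes will be measured in the proportional range.

The enclosed fraction is B/A. Retention is **100 × B(stored)/B(baseline)**, with rates expressed per vial, and the warmest condition retaining 80% will be selected.

Residual activity in B is our endpoint and will never itself disqualify a run. Valid runs require D well below B, nearly complete inhibition of free tPA, and no further decline with extra PAI-1. We will report D/C as background.

Because findings vary between laboratories, we will check substrate access at every time point. If C, corrected for Triton's effect on free tPA, clearly exceeds A, corrected C − (A − B) will replace B in all retention calculations.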